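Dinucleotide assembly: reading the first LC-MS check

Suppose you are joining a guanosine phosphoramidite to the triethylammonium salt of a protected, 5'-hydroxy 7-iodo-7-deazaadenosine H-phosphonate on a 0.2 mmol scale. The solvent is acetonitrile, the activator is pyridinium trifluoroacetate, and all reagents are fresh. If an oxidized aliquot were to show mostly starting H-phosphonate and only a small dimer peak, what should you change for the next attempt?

Change how you prepare the H-phosphonate. Used directly, this salt is poorly soluble in acetonitrile and gives little dimer. Raising the activator charge or substituting ethylthiotetrazole just wastes more of both partners. Putting the salt through detritylation conditions, despite its free hydroxyl, gives usable coupling, probably because the treated material dissolves better.

Dissolve a fresh 0.2 mmol portion in 2.4 mL of dichloromethane. Add water (2 mmol) and dichloroacetic acid (about 1.8 mmol, as a 6% dichloromethane solution). After 10 minutes of stirring, add pyridine (about 3.6 mmol) and strip off the solvent. Dry the residue by evaporating anhydrous acetonitrile from it three times. Do not wash or purify it, since a triethylammonium bicarbonate column would put you back where you started.

Add about 0.5 mL of anhydrous acetonitrile and confirm that you have a solution. Introduce the phosphoramidite (0.26 mmol) in the same solvent to reach about 2 mL, with no activator. Stir at room temperature for 10 minutes, oxidize with tert-butyl hydroperoxide (0.6 mmol) for 30 minutes, and resume the synthesis.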